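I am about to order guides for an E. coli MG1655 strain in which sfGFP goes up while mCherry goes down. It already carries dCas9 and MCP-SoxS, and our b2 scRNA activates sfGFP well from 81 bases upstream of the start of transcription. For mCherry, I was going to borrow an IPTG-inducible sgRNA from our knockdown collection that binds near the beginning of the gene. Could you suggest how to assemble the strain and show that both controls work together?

Borrow the spacer, but put it on your b2 scaffold with its single 3′ MS2 hairpin. The collection's unmodified sgRNA is likely to be the stronger competitor for dCas9, and it could cancel most of your sfGFP activation without ever touching that gene. Giving the guides identical scaffolds should even out their access. The new guide will recruit SoxS too, but from within mCherry it should still block transcription.

Assemble the strain with a low-leak promoter for that guide and enough MCP-SoxS to serve both. Start at modest IPTG, as too much of either guide can exhaust dCas9.

Make a companion strain whose repressing guide has no site anywhere in the cell. Measure both strains in four states: uninduced, activator only, repressor only and both. You want mCherry to fall in the real strain and sfGFP to be indifferent to IPTG in the companion. If the companion loses green signal, lower IPTG while making sure the knockdown stays sufficient. Do run this control, because some labs get mixed scaffolds to work and severity depends on the setup.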